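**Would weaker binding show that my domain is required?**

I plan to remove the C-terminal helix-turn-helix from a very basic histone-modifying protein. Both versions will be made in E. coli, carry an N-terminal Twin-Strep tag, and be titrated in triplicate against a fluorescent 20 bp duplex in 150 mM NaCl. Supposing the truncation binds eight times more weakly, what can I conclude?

**Best answer**

Your truncation differs from the native molecule in two ways, and you would be crediting everything to one. Added bulk can get in the way of a working surface, and the cost depends on what else the molecule has to fall back on.

Electrophysiologists meet a similar trap with light-driven ion pumps in frog eggs. Even a small tag on one end can silence a good pump, so the construct's failure gets blamed on the protein.

Your basic protein may grip DNA at several sites. A tag can leave the intact version binding well while weakening the truncation, probably by covering a secondary site on which it now relies. You would then overrate the helix-turn-helix.

So identical tags need not cancel, and your conclusion would cover only those fusions on that duplex. Make both proteins with a cleavable tag, cut it off, and remove tag, protease and uncleaved material. Titrate against about 1 nM duplexes of 20, 40 and 60 bp with matched GC content, since a short probe can hide a real contribution. Either change could reverse your result. Favour the untagged data, writing "contributes" if binding weakens and "required" only if it disappears regardless of tag and length.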